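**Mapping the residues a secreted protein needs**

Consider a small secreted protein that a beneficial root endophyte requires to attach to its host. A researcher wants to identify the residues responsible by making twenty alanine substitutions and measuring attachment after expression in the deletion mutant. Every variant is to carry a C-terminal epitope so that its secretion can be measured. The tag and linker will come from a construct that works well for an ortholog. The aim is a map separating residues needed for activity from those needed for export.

A substitution scan measures departures from a parent construct, so its value depends on that parent being active. If the tag has already disabled it, all twenty variants may be secreted and fail to restore attachment, and harmless substitutions will look like important ones.

Success with an ortholog does not settle the matter. Small secreted fungal proteins can differ so much in tolerance that one tag, identically placed, leaves one ortholog working and inactivates the other. The inactive fusion can still be made and delivered to the native compartment. This is known for N-terminal tagging of a pair of Cbp1 orthologs, and a project using another family and terminus should assume unknown tolerance and allow for complete failure.

Begin by making just two constructs, the tagged parent and its untagged equivalent. Give them the same signal peptide and regulatory sequences, and introduce them into the same mutant host.

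Next comes the decisive experiment. Measure attachment in about three independent lines of the tagged parent, side by side with the untagged complement, the mutant with empty vector and the wild type. The empty vector defines no rescue, the untagged complement shows what the expression system can achieve, and the wild type shows normal attachment. A suitable parent performs about as well as the untagged complement.

If the parent falls short, compare its abundance in culture supernatant with that of the untagged protein. This requires detection of the protein itself, for which an antibody recognizing the denatured form is sufficient. Low abundance calls for work on expression. If secretion is good, the first thing to try is a different tag, position or ortholog. A second tag at the original site is a reasonable candidate, because one failure does not exclude the site. The rescue assay repairs nothing, so each redesign goes through the same comparison.

Order the twenty substitutions only in a tagged parent that rescues, and express each variant's attachment and secretion relative to that parent.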